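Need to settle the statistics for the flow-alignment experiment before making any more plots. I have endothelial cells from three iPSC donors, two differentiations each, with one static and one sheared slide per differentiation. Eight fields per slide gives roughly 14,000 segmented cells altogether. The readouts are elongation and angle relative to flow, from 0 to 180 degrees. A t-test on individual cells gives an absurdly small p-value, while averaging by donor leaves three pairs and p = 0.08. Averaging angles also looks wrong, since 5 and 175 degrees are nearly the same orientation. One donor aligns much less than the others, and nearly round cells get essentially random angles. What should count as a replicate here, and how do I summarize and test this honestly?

The donor is your replicate for any claim that generalizes across people, so n is 3. The slide is the unit that received the treatment, and the two differentiations show repeatability within a donor. Cells and fields only make each slide's estimate more precise, so drop the cell-level t-test.

For orientation, calculate cos(2θ) for each cell, with θ measured from the flow axis, using the same channel axis on static slides. This scores parallel as 1 and perpendicular as -1, averages to 0 for random orientations, and gives both 5 and 175 degrees 0.98. Exclude nearly round cells from the angle analysis only. An aspect ratio below about 1.3 is a reasonable cutoff, fixed before you compare results. Report the excluded fraction per slide, since shear changes it, and check that 1.2 and 1.5 give the same conclusion. For elongation, use the log aspect ratio of all cells.

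Average within each field and then each slide, giving 12 values per readout. Subtract static from sheared within each differentiation, average the two differences per donor, and run a one-sample t-test on those three values. Report the mean effect and 95% confidence interval, naming one readout as primary. This is essentially your paired analysis, although any p-value based on raw angles needs recalculating. A mixed model with donor-specific shear effects is also valid, but should give much the same answer. One with only random intercepts can overstate significance. Skip the Wilcoxon test, which cannot go below a two-sided p of 0.25 with three pairs.

Plot all six static and sheared pairs, colored by donor, with angle histograms alongside. Keep the weak donor unless you find a technical fault, such as poor confluence or a flow problem. Weak alignment in both differentiations suggests a real line difference.

If p stays near 0.08, report the size and consistency of the effect with that uncertainty. To strengthen it, add donors, aiming for about six in total and fixing the number beforehand.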